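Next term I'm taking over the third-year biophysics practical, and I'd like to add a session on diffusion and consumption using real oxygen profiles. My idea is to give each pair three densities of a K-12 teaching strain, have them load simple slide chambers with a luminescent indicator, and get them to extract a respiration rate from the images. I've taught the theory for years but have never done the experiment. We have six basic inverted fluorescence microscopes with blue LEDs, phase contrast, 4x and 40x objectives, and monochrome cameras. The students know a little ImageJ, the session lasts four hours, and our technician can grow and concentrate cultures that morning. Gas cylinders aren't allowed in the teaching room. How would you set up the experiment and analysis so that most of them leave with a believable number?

I'd measure how far oxygen penetrates from an open edge.

1. Prepare OD600 5, 10 and 20 in glucose buffer with 100 µM Ru(bpy)₃ chloride. Choose a nonmotile strain, since swimmers form bands and settle where oxygen runs out, dimming the dye and mimicking oxygen. If yours swims, outline that region in phase contrast for each image, mask it as presumed anoxic and take zero just outside it.
2. Fill coverslip chambers spaced with double-sided tape, flush to the edge, and wait 15 minutes somewhere humid.
3. Image at 4x with a red-passing emission filter and fixed exposure. Subtract background and divide by a dye-only image.
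4. Convert ImageJ profiles using Stern-Volmer, taking the bright plateau as zero. The edge may be below saturation, so get the quenching constant from aerated and sulfite-treated dye.
5. Fit C = C₀(1 − x/L)² up to the plateau. Respiration is 2DC₀/L², with D = 2,000 µm²/s and air saturation at 250 µM.

Quadrupling density should roughly halve L. Rehearse once, adjusting densities for depths of 0.3 to 1 mm, and keep those images as backups.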